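Can a gene look unresponsive because it is especially sensitive? Legumes are often fed a little nitrate, which can already suppress genes for the oxygen carrier in their root nodules. Against such controls, a larger dose has an understated effect, most of all on the most sensitive genes. Any response partly used up by the background is missing from the measured difference.

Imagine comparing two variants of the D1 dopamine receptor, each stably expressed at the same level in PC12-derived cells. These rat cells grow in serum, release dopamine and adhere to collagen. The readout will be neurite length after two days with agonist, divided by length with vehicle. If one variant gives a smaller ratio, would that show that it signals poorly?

The denominator comes from a culture able to provide its own stimulus, and whatever raises it lowers the ratio. Cells of this kind with D1 extend neurites without agonist, and selection does not cure them. Their dopamine probably does what nitrate does in the feed. A more sensitive variant could therefore score as the weaker one.

A grower can leave nitrate out, but here the source must be suppressed. Raise and plate both lines in 10 µM haloperidol to block the receptor. Wash thoroughly the following day, then maintain 10 µM reserpine, which depletes dopamine, in agonist and vehicle wells. Treat these doses as starting points, confirm a low baseline for each variant, and compare agonist-minus-vehicle outgrowth at 48–72 hours.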